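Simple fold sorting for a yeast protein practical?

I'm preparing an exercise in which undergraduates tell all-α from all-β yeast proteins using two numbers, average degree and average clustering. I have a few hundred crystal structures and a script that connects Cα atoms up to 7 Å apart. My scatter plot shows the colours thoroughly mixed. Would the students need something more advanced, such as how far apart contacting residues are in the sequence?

Best answer: Your two numbers will probably do once you change the 7 Å in the script. That radius closes triangles in sheets as well as helices. At around 5.5 Å, helices still get them from contacts two and three residues apart, while sheets get few. Don't overshoot, because at 5.0 Å clustering nearly vanishes and the classes can trade places.

Make finding this window the exercise:

1. Generate networks at 0.1 Å intervals from 5 to 6 Å, then more coarsely up to 8.5 Å. Leave in links between sequence neighbours.
2. Calculate k = 2E/N for E links and N residues. Obtain C by averaging 2t/[d(d−1)] over residues, where d counts a residue's neighbours and t counts links among them.
3. Fit a logistic regression on k and C for every radius, and pick the radius from training proteins alone.
4. Score each class on families set aside beforehand, and state which radii work.

Give everyone the full collection, since twenty proteins per class can look deceptively tidy. Leave out mixed folds, which overlap both groups.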